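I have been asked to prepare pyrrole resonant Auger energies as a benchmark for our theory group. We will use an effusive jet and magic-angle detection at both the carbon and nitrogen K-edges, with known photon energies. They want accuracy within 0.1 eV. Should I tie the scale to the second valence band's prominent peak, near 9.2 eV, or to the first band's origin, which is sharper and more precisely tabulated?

The extra decimal places are tempting, but they describe a feature identified under different conditions from mine. Precision in a reference helps only if I can tell which feature it belongs to, and changing the route to a set of states can change which of them stands out.

My route passes through a core-excited state, where the nuclei have time to move. Exciting equivalent carbons may also break symmetry and activate new modes. The origin could then be buried, and neither the old vibrational spacings nor the leading edge would reliably locate it. If I labelled a higher level as the origin, my binding energies would be too low, plausibly by more than the whole tolerance. We might reject a good calculation.

So I want the band whose shape survives best. Provisionally that is the second, but the support is only qualitative, and I will test it at both edges. I will calibrate a direct spectrum on its origin, match resolutions, and overlay the isolated participator bands at every photon energy. If the second band changes least and stays measurable, I will assign its peak the direct spectrum's value for that same peak, and add Δ = (hν − BE_ref) − KE_ref throughout.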